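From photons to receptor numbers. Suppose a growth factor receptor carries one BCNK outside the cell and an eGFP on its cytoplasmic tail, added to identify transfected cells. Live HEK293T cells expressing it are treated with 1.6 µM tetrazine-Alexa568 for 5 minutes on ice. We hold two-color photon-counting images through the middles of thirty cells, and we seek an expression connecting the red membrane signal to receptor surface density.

Let the density be ρ. A focus with lateral radius w₀ and axial radius z₀ intersects an upright membrane over an effective area πw₀z₀, so it contains R = ρπw₀z₀ receptors.

If a fraction f carries dye, each dye yields B(dye) counts per second, and the pixel dwell time is τ, the mean red count is

C(dye) = f R B(dye) τ.

Even with known brightness, red light reveals only the product fR. A crisp image cannot separate the two.

It is tempting to supply f = 1 − exp(−k[dye]t), which gives half to complete labeling with solution constants. That equation assumes a single rate. On live cells, a 1-2 minute burst is followed by a phase over ten times slower, and f ends up near 0.2 under these conditions. The calculated f would therefore make ρ about 2.5 to 5 times too small. Nor can we simply force f to one: time, warmth and concentration offer shrinking gains, and more dye can damage cells.

We need a second equation without f. Since about 80% of eGFP molecules fluoresce,

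C(eGFP) = 0.8 R B(eGFP) τ.

Obtain each B as count rate divided by particle number, using fluorescence correlation spectroscopy in solution at the imaging settings. Tetrazine quenches the dye, so first incubate it for 30 minutes with a 500-fold excess of BCNK. Obtain both C values from the same membrane mask, in images below detector saturation. Solving gives

N(dye) = C(dye) / (τ B(dye)),

R = C(eGFP) / (0.8 τ B(eGFP)),

f = N(dye) / R, and ρ = R / (πw₀z₀).

The model requires negligible staining without BCNK and an f that does not vary with expression, so test both. The value 0.2 is thinly supported, and not every laboratory finds it. Solve for f yourself whenever the site, ligand state, dye or cell type changes.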